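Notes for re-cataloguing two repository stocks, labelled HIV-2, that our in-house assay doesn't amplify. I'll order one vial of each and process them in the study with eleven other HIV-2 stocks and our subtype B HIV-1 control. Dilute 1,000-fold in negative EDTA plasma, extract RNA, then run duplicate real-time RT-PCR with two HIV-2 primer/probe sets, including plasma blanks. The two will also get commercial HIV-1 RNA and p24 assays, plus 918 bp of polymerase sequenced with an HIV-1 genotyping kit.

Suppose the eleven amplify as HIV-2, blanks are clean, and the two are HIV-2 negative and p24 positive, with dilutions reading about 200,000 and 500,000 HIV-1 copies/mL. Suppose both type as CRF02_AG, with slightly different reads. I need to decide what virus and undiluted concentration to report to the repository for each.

If my report proved wrong despite clean controls, where would I look? Blanks can't see a tube swap, so I might have characterised something the repository never sent. But a swap needs a source. My HIV-1 control is subtype B, and the other eleven stocks all amplify as HIV-2, so nothing else in the study could supply CRF02_AG. I would need two substitutions from outside material, which is unlikely. Stray amplicon wouldn't explain p24, and trace carryover wouldn't reach these levels after dilution. Slightly different reads also fit separate stocks, although they don't prove independent isolates.

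Could these be HIV-2 stocks cross-reacting in the HIV-1 assays? That might explain some p24 signal, but not 918 bases of HIV-1 polymerase alongside two negative HIV-2 reactions that work on the other stocks.

The assay readings describe the dilutions, so I need to multiply by 1,000. I'd report both supplied vials as HIV-1, CRF02_AG by partial polymerase sequence, with HIV-2 RNA not detected, at about 2 × 10^8 and 5 × 10^8 RNA copies/mL respectively. I'd include lot numbers and sequences so the repository can check its master stocks, since my results don't show where the mislabelling arose.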